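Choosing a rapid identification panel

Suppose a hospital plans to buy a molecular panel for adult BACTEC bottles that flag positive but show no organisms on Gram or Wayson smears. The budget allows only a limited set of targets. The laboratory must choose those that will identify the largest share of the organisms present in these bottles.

Buyers usually pick their commonest bloodstream isolates, but those are mostly organisms the stains already reveal. In adult BACTEC cultures, about half the isolates escaping both smears are yeasts, nearly all Candida albicans, while coagulase-negative staphylococci are scarce. A bacteria-only panel could therefore lack targets for half of them.

Sort at least a year of local isolates by species and by whether Gram, Wayson or neither revealed them. Rank targets using the last group. Pending those counts, put C. albicans on the specification, and retain subculture and reincubation.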